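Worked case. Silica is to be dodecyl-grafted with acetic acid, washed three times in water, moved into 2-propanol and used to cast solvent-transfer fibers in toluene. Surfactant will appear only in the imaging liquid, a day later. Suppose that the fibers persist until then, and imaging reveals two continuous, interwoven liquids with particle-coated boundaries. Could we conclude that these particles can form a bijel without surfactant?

The imaging surfactant might seem to compromise the claim, but it arrives after the fibers have formed and survived a day. Consider instead the solvent exchange, through which a surface can carry the influence of its last rinse. These washes end near pH 3, and for unknown reasons give domains roughly tenfold coarser than adjustment to pH 7–8 would.

That may well happen here, but it could only undermine a claim about attainable pore size, or a failure to form a network. A coarse bijel is still a bijel. Prepare the particles as planned, and accept a bicontinuous structure as showing that they can form one unaided.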